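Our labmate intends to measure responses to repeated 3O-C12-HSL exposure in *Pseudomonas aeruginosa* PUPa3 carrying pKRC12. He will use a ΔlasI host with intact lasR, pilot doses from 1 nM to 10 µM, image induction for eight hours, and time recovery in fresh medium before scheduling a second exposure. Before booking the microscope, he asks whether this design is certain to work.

It is the right design, and he should expect a response, although his dose range and timing aren't guaranteed. PUPa3 with its own lasR responds to nanomolar signal. Without that gene it stays dark, because the plasmid's Plac-lasR cassette contributes no detectable receptor activity. His host avoids that failure whatever its cause.

Laboratories get different results for both complementation and sensitivity, so his pilot is a necessary check. A midpoint around 20 nM and saturation around 100 nM are model estimates from one setup. He should include solvent alone, confirm that the highest doses give the same intensity, and extend the series if the curve is still climbing. Extra doses then belong near his own midpoint.

The booking most likely to run short is recovery. After 1 µM is removed, PUPa3 holds its fluorescence for about five hours and needs many more to dim, despite the tag on its GFP. He should proceed, reserve an overnight session for low-dose and high-dose washouts, and schedule the second exposure from the observed return to baseline.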